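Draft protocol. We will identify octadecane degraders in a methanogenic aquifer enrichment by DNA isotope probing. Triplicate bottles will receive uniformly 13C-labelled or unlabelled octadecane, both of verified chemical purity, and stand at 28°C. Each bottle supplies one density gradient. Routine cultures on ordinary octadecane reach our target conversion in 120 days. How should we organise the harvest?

Comments. A toxic impurity is the obvious worry, but both stocks have been checked. More troubling is that our only timetable comes from a different form of the substrate. Borrowed deadlines make slow performers look inactive, as when a mutant bacteria-bursting enzyme starts clearing a suspension after the normal assay has ended.

Here, day 120 might catch degraders before they have made much heavy DNA. Methanogenic cultures can run many weeks late on fully labelled hexadecane, inexplicably given the small ordinary isotope effect. For octadecane this is a suspicion, which paired methane curves would settle.

1. Reserve 240 days, and follow methane against substrate-free controls.
2. Harvest each treatment when it reaches the target.
3. If monitoring is impossible, provisionally harvest unlabelled bottles near days 110, 120 and 140, and labelled bottles near days 125, 170 and 205.
4. Measure conversion before extraction, and pair bottles by that value.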